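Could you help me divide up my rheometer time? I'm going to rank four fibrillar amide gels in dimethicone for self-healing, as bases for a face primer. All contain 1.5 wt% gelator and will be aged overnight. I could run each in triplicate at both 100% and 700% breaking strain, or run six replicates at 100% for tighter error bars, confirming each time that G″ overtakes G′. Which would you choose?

Look at what the second design accepts as evidence of breakage: the sample has begun to behave as a liquid. That signal appears early and says little about how much structure remains. A network that has merely yielded probably keeps large pieces that knit together at rest, while one whose strands have been torn apart has far more to rebuild.

Your amide fibres will be rubbed into a film across a cheek, at strains well above 100%. Six mild runs could give you a very precise overestimate of healing in use, and perhaps the wrong winner.

Take the design with two strains. Such a gel can flow at 100% and regain nearly all its stiffness, yet recover only around a tenth after 700%. That size rests on thin evidence, but it means that the crossing of the moduli cannot certify a destroyed network.

Load a fresh sample for every run and wait for a steady G′. Apply three or four cycles of 10 minutes at the breaking strain and 50 minutes at a probe strain linear for all four gels. If G′ is still climbing, lengthen the rest for all of them. Express recovery against the initial modulus, verify low values at another gap, and let the 700% figures lead your ranking.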